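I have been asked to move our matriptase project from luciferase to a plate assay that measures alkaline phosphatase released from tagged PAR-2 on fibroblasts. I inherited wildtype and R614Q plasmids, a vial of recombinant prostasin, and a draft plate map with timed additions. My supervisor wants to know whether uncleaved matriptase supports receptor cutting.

Changing the readout won't repair the stimulus. Soluble prostasin can leave R614Q falsely negative, and wildtype is no safeguard, especially since it can release this tag without prostasin. I'll cotransfect full-length, active prostasin with its anchor intact, keep HAI-1 fixed, and include inactive S238A prostasin. At 48 hours I'll wash, collect for four hours, then strip with 10 nM trypsin for 20 minutes. Released over stripped activity, normalized to vector, should show R614Q working. The soluble failure is known only from HEK293 cells, so I'll test the vial alongside.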